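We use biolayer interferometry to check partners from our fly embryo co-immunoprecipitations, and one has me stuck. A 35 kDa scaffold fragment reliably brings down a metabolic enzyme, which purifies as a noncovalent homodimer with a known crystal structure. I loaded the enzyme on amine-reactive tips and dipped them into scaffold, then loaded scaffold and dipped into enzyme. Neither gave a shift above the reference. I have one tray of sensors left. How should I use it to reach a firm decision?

Spend it on tips carrying the enzyme as a monomer. Embryo extract may contain free subunits, while your purified stock is mostly paired. If the scaffold binds where the subunits touch, both of your layouts hid its site, whatever instrument read them.

1. Activate the tips lightly and load the enzyme sparsely, aiming for attachment through just one subunit. Quench, equilibrate in assay buffer, and record the shift due to enzyme.
2. Dip into scaffold at 0.05–25 µM to document the untreated response. Leave out acidic regeneration.
3. Dip into 10 mM glycine at pH 3 for 30–60 seconds and return to assay buffer. Move toward pH 2 if needed, stopping at the gentlest treatment that works.
4. Check that the enzyme signal levels off at about half its starting value. This matters most, because it is your evidence that the untethered subunits left. Your instrument reads optical thickness, so treat the ratio as approximate and correct for drift with a blank tip. A much smaller loss suggests incomplete separation, attachment through both subunits, or separation during loading.
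5. Repeat the scaffold series on these tips.
6. Test for stickiness by dipping treated enzyme tips into unrelated proteins, and by dipping acid-treated tips bearing an unrelated protein into scaffold. Both should stay flat.
7. Seek confirmation without acid. Choose peptides of 15–20 residues from inside and outside the crystal interface, screen them at 20 µM against immobilized scaffold, and titrate any that bind. Such small analytes may require SPR.

Keep the enzyme as a monomer binder if the response is specific and concentration dependent. Drop it if the verified monomer tips are negative too. If you cannot verify dissociation, call it unresolved.

The supporting evidence is a single protein pair examined by SPR, so your controls matter. The approach fails for subunits that unfold irreversibly, and binding alone proves neither a native fold nor a role in embryos.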